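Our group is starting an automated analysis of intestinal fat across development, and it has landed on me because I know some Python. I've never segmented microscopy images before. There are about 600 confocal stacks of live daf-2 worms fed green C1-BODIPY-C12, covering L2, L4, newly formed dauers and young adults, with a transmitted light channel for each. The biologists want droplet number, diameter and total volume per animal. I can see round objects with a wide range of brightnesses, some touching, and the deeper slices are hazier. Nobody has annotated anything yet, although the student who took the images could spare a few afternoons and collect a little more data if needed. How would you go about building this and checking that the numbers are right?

First establish which objects are fat at each stage. Fed C1-BODIPY-C12 labels both lipid droplets and gut granules (lysosome-related organelles). In L4s and adults the brightest puncta are usually granules, whereas in newly formed daf-2 dauers they are mostly droplets. Keeping bright objects would count granules as fat in L4s, and discarding them would remove real fat in dauers, so a single brightness rule could invent a developmental trend.

Have the student image about ten animals per stage at the original settings, adding blue autofluorescence (405 nm excitation) to identify granules and ideally a red droplet marker such as tagged DHS-3. Include undyed controls and, if available, dye-fed daf-2; glo-4 worms, which lack granules. Where the bright pattern persists in that strain, granules contribute little. Test stage by stage, including L2, whether green and transmitted light alone can separate the two classes. If not, report "BODIPY-positive objects" or reimage with the marker.

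For the pipeline, read voxel sizes from the metadata, mask the intestine and subtract background. Start with scikit-image's 3D Laplacian of Gaussian detection and a seeded watershed to split touching objects, moving to fine-tuned Cellpose if that struggles. Calculate volume from each object's widest xy diameter, because z is stretched, and flag anything below about 0.5 µm. Restrict analysis to depths with good contrast, reporting volume fraction if you lose part of the intestine.

Have the student annotate about 20 small crops in napari across stages and depths, holding back half, from separate animals, for testing. Check precision, recall and diameter bias per stage, aiming for about 90% on the first two. Finally, compare trends with fixed Oil Red O staining, treating animals as your data points.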